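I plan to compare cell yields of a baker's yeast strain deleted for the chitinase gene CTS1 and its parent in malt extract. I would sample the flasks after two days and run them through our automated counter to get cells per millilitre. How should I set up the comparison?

A quick reading could mistake attached cells for poor yield, since a cluster registers once. This happens with broth-grown Candida albicans lacking the chitinase Cht3, so check your mutant for it. Under the microscope, score a few hundred particles per strain and calculate m, the total cell bodies divided by particles. The Candida mutant shows no evident separation defect on Winge agar at 30°C, but don't assume yours would, and your question concerns malt extract. Keep your flasks, multiply each particle count by that strain's m, and compare the corrected yields.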